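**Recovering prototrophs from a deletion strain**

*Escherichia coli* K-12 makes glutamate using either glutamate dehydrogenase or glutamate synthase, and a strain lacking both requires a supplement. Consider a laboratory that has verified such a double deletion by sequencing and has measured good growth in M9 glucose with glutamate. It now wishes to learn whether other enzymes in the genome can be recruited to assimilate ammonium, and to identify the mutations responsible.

The most consequential choice is how much ammonium the plates contain. M9 provides about 19 mM, ample for the native enzymes. A recruited enzyme, often a degradative one driven backwards, may require several times as much. Unsupplemented M9 can thus remain blank even when suitable mutants are present, and multiplying mutation frequencies gives a persuasive but possibly false explanation.

1. Prepare a concentration series at the outset, for instance 19, 50, 100, 200 and 300 mM ammonium, stopping at the highest level the wild type tolerates. For comparison, a suitable agar for glutamate synthase mutants of *Bacillus subtilis* contains 134 mM ammonium sulphate and 74 mM urea. Those amounts rest on one bypass in one species and are only a guide. K-12 lacks urease, so urea will not supply it with ammonium.
2. Apply about 10⁷ washed cells to each plate and incubate at 37°C for no fewer than eight days.
3. If no colonies form, use any remaining room to increase ammonium before enlarging the inoculum or beginning serial evolution. State the tested range with every negative result.
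4. Purify early and late colonies, adding glucose to any rich maintenance medium. Examine sequencing depth as well as variants, since late colonies may carry amplified genes.
5. Introduce the mutations into the parent singly and in combination. Determine growth rates across approximately 0–300 mM ammonium, with the wild type as reference. Growth of a complete reconstruction on M9 does not show that M9 could have selected it.
6. Delete the candidate route and repeat the productive selection. Loss of suppressors indicates dependence on that route in those conditions.

High substrate may also permit slight parental growth, and hence new mutations, though this is unproven. Osmotic effects can be tested with a matched control. Little benefit should be expected where the substrate is toxic, another step limits growth, or no enzyme can catalyse the reaction.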